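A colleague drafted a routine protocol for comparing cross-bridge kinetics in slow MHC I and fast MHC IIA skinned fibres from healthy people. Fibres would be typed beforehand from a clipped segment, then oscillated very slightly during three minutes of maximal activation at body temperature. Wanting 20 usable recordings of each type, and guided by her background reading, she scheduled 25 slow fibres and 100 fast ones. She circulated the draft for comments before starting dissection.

The schedule implies that four in five fast fibres will fail. Their reputation for deteriorating above 15–25°C makes that seem reasonable, but it can overstate losses tenfold or more. Damage probably depends heavily on how fibres are held and moved, so the effort belongs in preparation.

The protocol should specify glutaraldehyde fixation of both ends, with fresh T-clips placed on the fixed tissue. Each fibre should contract maximally once at 15°C, relax, and have its sarcomere length restored to 2.65 µm before warming. Oscillations should stay at 0.05% of fibre length, in solutions with ATP regeneration and dithiothreitol. She should adopt all of these, because their separate contributions are unknown.

She can then expect about one fibre in twenty, of either type, to fit poorly or lose over 10% of its tension. The number to test is n/(1 − exclusion fraction), giving 22 per type, or 23 with a cautious 12% allowance.

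The supporting evidence is narrow, so she should track tension loss by type and count preparation breakages separately.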